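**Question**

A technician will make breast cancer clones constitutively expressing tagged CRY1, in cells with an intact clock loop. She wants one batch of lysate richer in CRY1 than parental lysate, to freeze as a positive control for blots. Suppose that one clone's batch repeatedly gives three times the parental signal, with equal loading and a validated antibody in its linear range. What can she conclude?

**Model answer**

Selecting for high signal resembles a familiar mistake, in which a cutoff excludes true cases that lack the usual appearance. Clones with increased CRY1 activity can have less total protein than their parents, probably through feedback on the native gene and on stabilizing partners. That misleads whenever abundance is standing in for activity.

Here abundance is itself the thing wanted. Feedback may well be operating, and some faint clones may be excellent repressors, but neither possibility changes how much CRY1 is in this tube.

She can conclude that the batch contains about three times as much CRY1 per microgram as parental lysate, and suits her purpose. She should aliquot it, freeze it and load it as her positive control, with no need to investigate the weaker clones.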